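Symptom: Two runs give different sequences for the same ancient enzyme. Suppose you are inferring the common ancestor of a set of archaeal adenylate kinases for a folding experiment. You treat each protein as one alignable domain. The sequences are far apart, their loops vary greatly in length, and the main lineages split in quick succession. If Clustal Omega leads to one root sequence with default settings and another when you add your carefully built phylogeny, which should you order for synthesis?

Do not prefer a run because it used the better tree. In simulated divergent, indel-rich, star-like families, supplying the true phylogeny to Clustal Omega or PAGAN makes near-root ancestors worse while improving almost all others. PRANK improves at all depths, and MAFFT L-INS-i and E-INS-i give the best deep ancestors. Real enzymes with an estimated tree lie outside those conditions, so adopt the ranking as your initial assumption.

The runs can differ because the guide tree controls the order of merging, and reconstruction treats whatever ends up in a column as homologous.

1. Realign with MAFFT L-INS-i. This is the most important change. E-INS-i is the corresponding choice for proteins with several domains.

2. Set up any other aligner for the node you want. Give PRANK the phylogeny. Withhold it from Clustal Omega and PAGAN for the root and its neighbours, but supply it for other nodes.

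3. Avoid default FSA. Its long, sparse alignments fill ancestors with spurious residues.

4. Leave each alignment unedited. Run FastML marginal reconstruction with maximum-likelihood indels and a nongap probability cut-off of 0.50. Use the same phylogeny for every reconstruction, including those whose aligner did not receive it.

5. Compare the L-INS-i root with the two Clustal Omega roots. Close agreement means the choice matters little. Since two of your runs already differ, expect some disputed sites.

6. To resolve the disagreement, simulate families on your tree with similar divergence and indel frequency. Put them through each pipeline and score the inferred root against the known one. Even the best pipeline gets roughly a fifth of near-root positions wrong in difficult simulated families.

Expect L-INS-i to come out ahead. Unless another pipeline beats it at the root in your simulation, order the L-INS-i ancestor and list the disputed sites as uncertain in your report.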